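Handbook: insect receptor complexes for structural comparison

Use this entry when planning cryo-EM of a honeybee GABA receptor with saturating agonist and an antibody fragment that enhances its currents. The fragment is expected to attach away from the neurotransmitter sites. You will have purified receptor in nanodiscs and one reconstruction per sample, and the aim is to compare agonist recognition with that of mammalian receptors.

1. Add GABA before the fragment. In engineered α3β3γ2 GABAA receptors, one pocket lacks visible GABA when the potentiating nanobody α3NB83 goes in first, despite its binding elsewhere. Starting with GABA gives density at both sites. In bee receptors, this is a possibility to check for.
2. View every pocket at the same contour, especially on subunits the fragment even slightly touches, because saturation does not guarantee density.
3. Let each pocket's density decide, since a closed lid can mislead. Missing density allows low occupancy, but leave unsupported ligands out of the model.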